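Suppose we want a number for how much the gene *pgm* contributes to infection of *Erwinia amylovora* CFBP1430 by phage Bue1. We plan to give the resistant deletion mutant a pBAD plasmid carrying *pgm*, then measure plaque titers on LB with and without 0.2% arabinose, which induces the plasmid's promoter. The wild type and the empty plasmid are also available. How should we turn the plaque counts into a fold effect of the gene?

Measure the titer on the empty-vector mutant with arabinose, and use that as your denominator. The reason follows from what differs between the plates.

Let C1 and C0 be the titers on the complemented mutant with and without inducer. Let E1 and E0 be the corresponding titers on the empty-vector mutant. The obvious ratio factors as follows:

C1/C0 = (C1/E1) × (E1/E0) × (E0/C0).

The first factor changes only the gene. The second changes only the sugar. The third reflects any rescue by uninduced expression. Even when the third factor is one, C1/C0 measures the gene only if the second is also one. Here it exceeds one, because 0.2% arabinose on LB restores Bue1 infection of the CFBP1430 *pgm* mutant without the gene. The wild type cannot supply that factor, as it is sensitive either way.

1. Prepare lawns of both mutant strains and the wild type, each with and without arabinose, keeping the stock, dose and medium the same.
2. Spot tenfold Bue1 dilutions on all six. Use this plaque assay itself for the control, since secretion of the polysaccharide amylovoran in liquid MM2 medium does not show the arabinose rescue.
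3. Calculate each titer as plaques/(milliliters spotted × dilution). Treat a blank lawn as below the detection limit, which makes a ratio involving it a bound.
4. Report C1/E1 across independent cultures as the gene's added effect. Plaques on the uninduced complemented lawn also count for the gene if the uninduced empty vector gives none.
5. If C1/E1 is about one, call that comparison uninformative. The first thing to try then is a native promoter or a non-sugar inducer.

A student asks, "Will changing the promoter definitely give us an answer?"

No. A native promoter removes the need for arabinose, but whether your new construct expresses well enough to complement has to be found out on the plate. The empty-vector control likewise reveals the sugar's effect without removing it. Pour the six lawns first, and if they show no rescue attributable to the gene, compare a native-promoter construct with its empty vector on plain LB.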